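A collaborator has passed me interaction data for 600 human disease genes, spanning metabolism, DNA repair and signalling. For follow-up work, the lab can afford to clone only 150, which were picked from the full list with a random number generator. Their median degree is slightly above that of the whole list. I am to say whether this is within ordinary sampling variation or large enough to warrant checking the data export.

A list of disease genes with higher degree makes me think about function. When genes enter a set because of their biology, they tend to pile up in certain processes, and those processes have their own typical connectivity. Attributing the difference to disease would then require non-disease controls with the same mix of annotations.

But these 150 were selected by a random number generator, and their reference is the list they came from. Neither function nor disease status influenced selection. Any surplus of signalling genes arose by chance and is part of the very variation I have been asked to measure. Holding the functional mix fixed would remove some of it.

So I will use plain resampling. I will draw 150 of the 600 without replacement, record the median degree, and repeat 10,000 times. Then I will find the fraction of medians at least as far from the full list's median as ours. If ours is unremarkable, cloning can go ahead. If it is far out in a tail, I will check the export against the original selection.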